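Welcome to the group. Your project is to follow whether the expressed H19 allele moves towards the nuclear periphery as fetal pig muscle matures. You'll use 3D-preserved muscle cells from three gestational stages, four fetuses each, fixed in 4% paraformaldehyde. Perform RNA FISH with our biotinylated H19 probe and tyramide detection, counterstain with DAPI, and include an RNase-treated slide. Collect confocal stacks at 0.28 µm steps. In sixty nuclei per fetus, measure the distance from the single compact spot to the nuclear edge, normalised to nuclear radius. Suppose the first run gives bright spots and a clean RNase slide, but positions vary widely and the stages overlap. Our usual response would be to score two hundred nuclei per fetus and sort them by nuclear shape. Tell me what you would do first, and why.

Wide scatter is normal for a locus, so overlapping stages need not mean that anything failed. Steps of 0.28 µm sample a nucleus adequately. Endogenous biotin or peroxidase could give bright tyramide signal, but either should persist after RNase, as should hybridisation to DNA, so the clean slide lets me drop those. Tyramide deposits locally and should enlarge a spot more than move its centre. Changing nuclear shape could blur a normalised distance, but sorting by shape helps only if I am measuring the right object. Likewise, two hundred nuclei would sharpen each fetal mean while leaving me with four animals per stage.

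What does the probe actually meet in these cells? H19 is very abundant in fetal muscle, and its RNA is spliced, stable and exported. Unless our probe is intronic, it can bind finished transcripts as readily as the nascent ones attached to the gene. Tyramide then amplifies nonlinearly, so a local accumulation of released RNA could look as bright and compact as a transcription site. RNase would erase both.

Seeing one spot per nucleus cannot separate them either, because one active allele and one pool of released RNA give the same count. Nothing in this run ties the signal to a chromosome, yet every distance depends on that link.

I can argue only that the two might be apart. How often they are has to be measured, and on the limited experimental evidence so far, in fetal pig muscle most single H19 spots turn out to lie away from both copies of the gene. That is particular to this transcript and tissue, and it does not say whether the displaced RNA lies further inward or outward.

Before scoring more, I would do sequential RNA and DNA FISH on about thirty nuclei per stage, with a genomic H19 probe in a second colour. I would measure the three-dimensional distance from each spot to the nearer locus, counting about 1 µm or less as adjoining. If many spots are distant, the existing measurements describe only RNA position, and the nearest allele need not be the source. I would then measure from the DNA signals, using nascent IGF2 RNA to mark the linked paternal copy once its position and imprinting are confirmed. The unmarked copy would be the maternal one, which normally expresses H19.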